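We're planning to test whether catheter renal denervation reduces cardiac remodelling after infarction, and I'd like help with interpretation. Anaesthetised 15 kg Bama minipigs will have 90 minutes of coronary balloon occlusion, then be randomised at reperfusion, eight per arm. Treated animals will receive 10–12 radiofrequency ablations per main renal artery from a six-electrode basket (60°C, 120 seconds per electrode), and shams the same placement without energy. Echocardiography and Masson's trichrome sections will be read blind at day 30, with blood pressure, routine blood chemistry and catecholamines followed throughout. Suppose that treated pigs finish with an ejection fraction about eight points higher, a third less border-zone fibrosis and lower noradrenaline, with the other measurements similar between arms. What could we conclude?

I start by asking what separates the arms besides nerve ablation. Both get the infarct, anaesthesia and catheter placement, so those should cancel, provided sham dwell time is matched. Heating of the artery wall does not cancel, and it could cause stenosis or kidney injury, especially in small vessels. But to explain this result, that damage would have to improve the heart. Significant stenosis or renal injury would tend to raise renin, pressure and sympathetic drive, worsening fibrosis. With similar blood pressure and chemistry and lower noradrenaline, I find substantial damage unlikely. Creatinine can miss modest injury, so I'd examine the arteries and kidneys at necropsy before claiming safety.

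Next I wonder whether the ejection fractions are comparable, since lower afterload can raise them without any structural benefit. Eight points would need an appreciable loading difference, yet pressures are similar, and loading during the scan cannot explain less collagen.

Could the treated pigs simply have started with smaller infarcts? Randomising after occlusion prevents systematic bias, leaving chance imbalance as possible but not the likeliest explanation for all three findings. Any myocardium salvaged by denervation after reperfusion would be a real treatment effect.

I would conclude that denervation at reperfusion improves day 30 systolic function and reduces border-zone fibrosis in this model, consistent with reduced sympathetic activity and without a detectable blood pressure fall. That supports reduced fibrotic remodelling, although it doesn't separate early salvage from later healing or establish lasting benefit. Renal tissue noradrenaline and nerve staining would confirm the extent of denervation.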